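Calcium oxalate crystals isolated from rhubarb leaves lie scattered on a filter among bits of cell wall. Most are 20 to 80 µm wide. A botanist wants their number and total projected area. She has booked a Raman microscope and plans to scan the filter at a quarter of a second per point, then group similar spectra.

Count and size the crystals in a darkfield photograph, and identify each with one long central spectrum. The reason follows from how the signal arises.

Signal grows with exposure and with the amount of crystal in the laser focus. Edges supply less material, so brief exposures leave them unassigned. If a disc of radius r loses a rim of width w, the fraction mapped is (1 − w/r)². Losing half the radius therefore loses three quarters of the area, and crystals with r ≤ w vanish. These losses accumulate across crystals.

Optical outlines do not depend on Raman strength. Photograph a flat, uncrowded filter with over 50 pixels per smallest crystal, threshold against the local mean, and validate against hand-marked images. Record about 20 s near each object's centre and match it to a library, testing extra positions on some. Then count the confirmed crystals and sum their optical areas.

The evidence comes from plastics and varies between laboratories. Check your crystals by mapping one field quickly and dividing mapped area by confirmed optical area.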